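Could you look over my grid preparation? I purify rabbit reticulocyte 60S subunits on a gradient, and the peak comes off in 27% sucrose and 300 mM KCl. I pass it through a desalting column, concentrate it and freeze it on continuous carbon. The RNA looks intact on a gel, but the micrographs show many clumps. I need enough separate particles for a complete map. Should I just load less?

Drop the desalting column first. It improves contrast by removing sucrose, but isolated subunits can then clump and unfold, and loading less is unlikely to repair them.

Mix one volume of fresh pool with five volumes of 9% sucrose, 60 mM KCl, 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT. This brings you to 12% sucrose and 100 mM KCl. Ultrafilter to roughly 2 µM without washing. Immediately before freezing, dilute tenfold in sucrose-free grid buffer, leaving 1.2% sucrose. Give 4 µL a 40-second wait on glow-discharged carbon at 4 °C, then blot and plunge.

These amounts rest on limited experience with human 60S, so try somewhat higher and lower levels, watching dispersion and contrast.

Once you have a map, inspect its edges, because a sharp core can sit inside damaged outer rRNA. If parts are missing, prepare another batch with more sucrose and compare at about 6 Å with matched particle counts. Anything you regain was probably lost in preparation.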